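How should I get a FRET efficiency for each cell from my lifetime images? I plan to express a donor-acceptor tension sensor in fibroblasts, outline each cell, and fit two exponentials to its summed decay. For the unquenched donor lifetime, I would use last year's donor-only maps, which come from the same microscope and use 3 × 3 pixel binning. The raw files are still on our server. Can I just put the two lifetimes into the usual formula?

First reprocess the donor-only files exactly as you will process the sensor cells, at similar photon counts. Drop incomplete cells and one-pixel borders, sum each cell's raw histograms, and fit two exponentials by maximum likelihood wherever you have at least 300 photons. Then use E = 1 − τDA/τD, with amplitude-weighted mean lifetimes for the sensor (τDA) and donor alone (τD).

In healthy retinal pigment epithelium, whole-cell fits give longer lifetimes than binned-pixel fits, and binned fits of dim cultured cells can also read short. The extra photons might fill out the decay's slow tail, or the outlines might exclude border light that the bins collect. A donor reference that reads short would lower every efficiency.

Labs get different results here, and the gap can close with ample photons, so process a few files both ways. Also split recordings in half to compare each cell's repeatability for E and for its phasor, the decay's normalized cosine and sine sums at the laser repetition frequency. Report E as an image average against the refitted donor, and compare individual cells by phasor unless their efficiencies also repeat well.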